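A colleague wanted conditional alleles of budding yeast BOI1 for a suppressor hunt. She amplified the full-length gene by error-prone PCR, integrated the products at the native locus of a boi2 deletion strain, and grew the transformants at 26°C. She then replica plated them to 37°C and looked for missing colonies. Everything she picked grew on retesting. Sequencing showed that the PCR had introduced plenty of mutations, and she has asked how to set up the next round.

Most people would raise the incubator to 38°C or 39°C. That assumes defects always worsen with heat, yet several full-length boi1 mutants fail at 35°C and grow well at 37°C. Heat may raise the lipid PI(4,5)P2 enough to support their weakened PH domain, although this is unproven. Her screen would have discarded such mutants, and hotter plates might miss them too.

She should also stop integrating, since these alleles have been recovered only on a centromeric plasmid. She should put the library on one, transform a boi1 boi2 double deletion covered by a wild-type URA3 plasmid, and remove the cover on 5-FOA at 26°C.

Next she should replica plate at 26°C, 35°C and 37°C, checking the shelves with a thermometer, and score after two days. Any colony that grows at 26°C and fails at 35°C is worth keeping, whatever happens at 37°C. Hits will be rare. After serial dilutions beside the parent and rescue by wild-type BOI1, she can select suppressors at the verified temperature, with an empty-vector control.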